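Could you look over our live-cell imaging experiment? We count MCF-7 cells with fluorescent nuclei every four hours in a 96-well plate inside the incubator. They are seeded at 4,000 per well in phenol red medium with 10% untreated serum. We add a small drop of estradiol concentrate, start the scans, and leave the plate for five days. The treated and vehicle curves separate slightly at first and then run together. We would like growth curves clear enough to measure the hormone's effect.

The usual imaging routine is to dose once and leave the plate undisturbed, but this lets the cells fill their medium with secreted factors that promote growth and dampen the estradiol response. An early separation that fades fits that buildup, and a camera is as exposed to it as any endpoint assay. Background estrogen is a less likely explanation, since your serum contributes roughly 7 pM and phenol red has little effect.

Build a full medium exchange into each day's scan schedule. A dispenser that only adds hormone or liquid will not do the job, and neither will a stronger dose.

1. Reduce seeding to 1,000 cells in 100 µL, and let them settle overnight.
2. Make 1 nM treatment medium from 5 µL of 1 µM estradiol and 5 mL of fresh, warm medium. Make a solvent-matched control.
3. Before the first scan, empty a few wells at a time as completely as you can. Refill them at once with 100 µL, pipetting against the wall.
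4. Repeat between scans every 24 hours for all treated and vehicle wells.
5. Compare images from before and after each exchange. Slower control growth is expected, whereas a sudden drop in count or a bare patch suggests aspiration damage.
6. At each time point, calculate (treated − blank)/(vehicle − blank), where the blank is the count in cell-free wells and the vehicle shares the same density and feeding schedule.

For the first run, cross daily exchange and no exchange with 1,000 and 4,000 cells per well. Examine days three and five, and keep the conditions that maintain the response without reaching confluence. Support for this approach comes from a single laboratory, mostly with three-day MTT assays in larger wells, so that run must establish how much you gain over five days in your format.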